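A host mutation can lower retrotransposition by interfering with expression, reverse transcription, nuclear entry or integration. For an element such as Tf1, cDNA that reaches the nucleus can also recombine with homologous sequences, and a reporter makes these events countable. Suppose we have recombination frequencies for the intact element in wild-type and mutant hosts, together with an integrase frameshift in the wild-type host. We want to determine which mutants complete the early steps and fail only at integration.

Most people would first take the frameshift as the picture of failed integration and accept any mutant that recombines as well. Writing out the sources of the signal shows why this is too lenient.

Let recombination relative to wild type be roughly R = c × p. Here c represents the host's ability to supply and recombine nuclear cDNA, and p represents the state of integrase. Both equal one in wild type.

When integrase is present but integration is blocked, call the second factor B. When integrase is absent, call it F. The protein promotes recombination without catalysis, so B exceeds F. For Tf1, expect B near two-thirds and F a little under half. Protection of cDNA might explain this, but that is unproven.

A host blocked only at integration retains the protein and has c = 1, so its expected signal is B. For a candidate, therefore, c is approximately R/B. One that ties with the frameshift has c = F/B, or about two-thirds. Dividing by F would have returned one and erased the missing third.

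The procedure follows from this.

1. Make several active-site substitutions, verifying that integration is abolished and the protein is stable.
2. Using one reporter, count recombinants per viable cell in liquid cultures of these controls, wild type, the frameshift and the candidates.
3. Normalize to wild type, average the substitutions to obtain B, and calculate each R/B.
4. Place a cutoff for R slightly under B, allowing for allele and replicate variation. Lower values suggest an earlier defect or impaired recombination, although integration could also be affected.
5. Measure Gag and integrase in every candidate, setting aside those down twofold or more, and blot for mature cDNA.
6. Put the frameshift into the remaining hosts. If integrase supplies their extra signal, R should fall to F.

Because recombination may not be proportional to nuclear cDNA, R/B is only a guide, and passing identifies a late-step candidate without proving its role.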